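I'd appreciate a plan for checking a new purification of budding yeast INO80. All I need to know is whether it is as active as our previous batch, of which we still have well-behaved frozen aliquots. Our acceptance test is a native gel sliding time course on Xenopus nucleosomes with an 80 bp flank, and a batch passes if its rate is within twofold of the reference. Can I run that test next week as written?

Run the old and new enzyme side by side on one batch of your usual Xenopus nucleosomes. Frog histones mislead when the goal is how fast yeast INO80 moves its natural substrate, or how it changes shape with nucleotide, and for that work you would use yeast H2A, H2B and H3. Your question is only whether two preparations of the same enzyme match. Both will face the same slow substrate, so the test is sound as written.

Match the enzyme concentrations first, using a stained protein gel that also lets you compare subunit content. Set up each batch with 40 nM enzyme and 10 nM nucleosomes at your normal temperature and ATP concentration, equalizing any carried-over storage buffer. Include a tube without ATP for each. Quench at your standard times, quantify the shifted fraction and fit both curves the same way, repeating the pair to check your pipetting.

Divide the new rate by the reference rate. Accept the batch if the ratio lies between 0.5 and 2, and otherwise recheck its concentration and repurify if the gap remains.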